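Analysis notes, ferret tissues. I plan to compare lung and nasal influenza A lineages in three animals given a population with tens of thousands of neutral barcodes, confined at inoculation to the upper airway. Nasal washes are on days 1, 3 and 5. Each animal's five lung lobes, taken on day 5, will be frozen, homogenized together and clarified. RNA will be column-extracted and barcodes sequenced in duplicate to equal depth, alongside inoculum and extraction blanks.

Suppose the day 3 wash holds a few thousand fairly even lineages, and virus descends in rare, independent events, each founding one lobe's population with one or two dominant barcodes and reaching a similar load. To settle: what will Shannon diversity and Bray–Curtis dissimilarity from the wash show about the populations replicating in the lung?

The five lobes go into one homogenate, although each is founded separately. Pooling would be harmless if the lobes shared one population, and would roughly describe a single lobe if that lobe supplied most of the RNA. Here, independent draws from thousands of lineages will almost always give different barcodes, and similar loads mean that all five contribute.

A lobe with one or two dominant barcodes has a Shannon diversity of roughly 0 to 0.7, using natural logarithms. The pool will contain about five to ten, giving roughly 1.6 to 2.3, against about 8 for the wash. The drop from nose to lung will still be obvious, but the effective number of lineages will be about five times that in any lobe. It will look like one mixed population, when there are really five nearly clonal ones.

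Bray–Curtis dissimilarity from the wash is much less affected. If ten lung barcodes each make up about 1/3,000 of the wash, shared abundance is roughly 0.003 and dissimilarity is about 0.997. Individual lobes would also score almost 1. What disappears is the nearly complete dissimilarity between lobes, which distinguishes independent descents from one seeding by several viruses followed by spread. Duplicate sequencing cannot recover that.

The pooled metrics will show a severe bottleneck but overstate local diversity and hide its structure. I'll freeze, homogenize and sequence each lobe separately.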